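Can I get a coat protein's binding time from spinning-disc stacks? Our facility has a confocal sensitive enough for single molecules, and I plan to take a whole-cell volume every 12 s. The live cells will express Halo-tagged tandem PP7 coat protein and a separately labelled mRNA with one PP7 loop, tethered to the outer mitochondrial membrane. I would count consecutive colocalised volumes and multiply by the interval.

Twelve seconds between volumes is over three times the roughly 3.6 s this protein spends on a loop in TIRF imaging of anchored mRNA in U-2 OS cells. Your arrangement needs its own measurement, but you would miss most such visits. Label sparsely and stream one plane at 100 ms, checking that visits span several frames. Call the on-times approximate residence times only if the RNA stays visible, changing laser power leaves them steady, and a weaker loop shortens them. If brighter light shortens them, dim it and report a lower bound. Switch to the single plane.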